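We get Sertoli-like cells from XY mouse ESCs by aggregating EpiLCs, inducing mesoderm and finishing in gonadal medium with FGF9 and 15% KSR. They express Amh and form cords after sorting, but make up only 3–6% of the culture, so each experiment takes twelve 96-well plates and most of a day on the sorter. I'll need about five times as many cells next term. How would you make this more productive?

I'd work on the Sertoli fraction first, since going from about 4% to 20% would meet your target with the same plates. My best bet is that many cells reach a gonadal state but drift ovarian, because FGF9 alone often fails to overcome WNT signalling.

Stain one batch for GATA4, NR5A1, SOX9 and FOXL2. Plenty of NR5A1 with FOXL2 points to sex determination, while little NR5A1 points to earlier patterning. Then try these in order:

1. Inhibit WNT as NR5A1 appears. Add 20 µM IWR-1 from day 4 after aggregation, with 20 ng/mL BMP4 and 2 ng/mL FGF9, and sort around day 8. The customary 2 µM may be too little, so include 20 µM in any titration. BMP4 is pro-ovarian in embryos, but Sertoli-like cells form in its presence here, so don't withdraw or block it. Compare two start times a day apart, since treating too early can cost you progenitors.
2. If progenitors are scarce, retune mesoderm induction. Test CHIR at 8, 11 and 14 µM against BMP4 at 1, 3 and 10 ng/mL, using fresh day 2 EpiLCs.
3. Compare 15% KSR with 10% from aggregation onwards, keeping one lot throughout. The benefit of 10% is less certain, but it's cheap to test.
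4. Move the winner into microwell plates, then into bulk suspension at around 70 rpm if you have a shaker. Keep aggregate size similar at first, because it affects patterning.
5. Shorten the sort with magnetic depletion of SSEA1 and EpCAM positive cells, after checking that they are abundant and your Sertoli cells stay in the flowthrough. Dissociate with DNase and filter just before sorting.

Two plates should cover the first screen. Score Sertoli cells recovered per input EpiLC, since a higher percentage can just mean that other cells died, and confirm that the winner still expresses Amh and forms cords.

If two rounds leave you under 10%, combine that gain with bulk culture and bank sorted cells, testing cord formation after thawing. Inducible Nr5a1 and Gata4 is the fallback if numbers matter more than normal development, but start building that line now to have it next term.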